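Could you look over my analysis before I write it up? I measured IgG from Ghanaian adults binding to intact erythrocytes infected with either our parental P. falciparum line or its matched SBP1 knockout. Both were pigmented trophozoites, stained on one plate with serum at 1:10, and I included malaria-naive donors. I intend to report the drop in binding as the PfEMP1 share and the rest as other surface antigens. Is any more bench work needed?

Your calculation is appropriate, and you can do it with the data you have. This kind of subtraction misleads when the comparison line is a var promoter knock-down, which seems to keep some surface PfEMP1 and may need mild trypsin to remove it. Your line lacks SBP1, which PfEMP1 needs to reach the red cell surface. It already provides the baseline that digestion would try to imitate.

Start by subtracting the geometric mean fluorescence of uninfected cells from that of infected cells in every well. Retain sera whose parental value is above the naive mean plus three standard deviations, and then take each line's naive mean off its readings.

For each donor, divide the corrected knockout signal by the corrected parental signal. That ratio is the other-antigen share, and one minus the ratio is the PfEMP1 share. Present the individual values with their median and spread.

In the discussion, mention that losing SBP1 might affect other surface proteins, which would inflate the PfEMP1 share, and that the remaining binding cannot be assigned specifically to RIFIN or STEVOR.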